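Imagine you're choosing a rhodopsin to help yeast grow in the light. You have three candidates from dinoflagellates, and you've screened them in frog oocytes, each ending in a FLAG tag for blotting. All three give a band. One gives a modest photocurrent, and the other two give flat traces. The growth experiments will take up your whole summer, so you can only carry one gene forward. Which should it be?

Retest the two silent genes, each in two new forms, before you choose. Make one form with no tag at all. For the other, trim any predicted targeting peptide, put a leader on the front, and place the Kir2.1 Golgi trafficking signal between the rhodopsin and an eYFP tag. Your leader is residues 1–105 of the rat gastric H+/K+-ATPase β-subunit. Record these beside the originals and a known pump, using the same oocyte batches.

Why bother, when FLAG is so tiny? Because even a tiny tag on the C terminus can wipe out a photocurrent, and your blot will look perfectly healthy. You might be about to throw away your best pump. And why two forms? Because a bare protein may barely reach the surface, which gives you another flat trace.

We know this from essentially one protein, so let your own comparison decide. Anything still silent needs a different assay, untagged. And when you move into yeast, leave the tag off unless you've shown that the tagged version works.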